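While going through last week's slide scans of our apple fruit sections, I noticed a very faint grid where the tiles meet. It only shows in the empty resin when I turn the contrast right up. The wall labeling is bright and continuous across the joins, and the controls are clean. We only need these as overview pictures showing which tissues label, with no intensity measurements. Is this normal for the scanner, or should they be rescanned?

Yes, that's normal, and there's no need to rescan. Illumination and light collection fall off slightly toward the edges of each tile, so the background forms a faint grid when you stretch the contrast. With bright, continuous wall labeling and clean controls, your scans are fine for showing which tissues label.

Set the display range so that the walls look clear and the resin is dark but not clipped to pure black, then apply the same settings to the matching controls. Keep the original files and mention in the legend or methods that the images are stitched tile scans. It's worth a quick look at the exported figure at its final size, since automatic contrast can bring the grid back, especially in blank controls.

If you ever need intensity measurements, turn on the scanner's shading or flat-field correction for that run. For these overviews, go ahead and use what you have.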